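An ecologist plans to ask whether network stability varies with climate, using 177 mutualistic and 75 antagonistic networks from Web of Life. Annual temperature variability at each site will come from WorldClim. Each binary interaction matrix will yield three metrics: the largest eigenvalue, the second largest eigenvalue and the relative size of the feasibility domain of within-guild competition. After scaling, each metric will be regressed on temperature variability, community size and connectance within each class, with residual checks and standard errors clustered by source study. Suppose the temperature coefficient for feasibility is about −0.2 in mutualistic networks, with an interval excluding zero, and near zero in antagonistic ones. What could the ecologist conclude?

If your conclusion proved wrong despite clean residuals and clustered errors, I would look first at the choice of predictors, since neither check shows whether a coefficient survives a different adjustment. Feasibility depends strongly on size and connectance, and both can vary with climate. However, you have already included these two obvious confounders. To erase a standardised slope of −0.2, an omitted variable would need, roughly, partial correlations of 0.45 with both temperature variability and feasibility. Sampling effort is a candidate, but much of its effect passes through size and connectance. Latitude could weaken the coefficient simply by duplicating temperature variability, which would not refute the pattern. Refitting with log size and network subtype is worthwhile, but I would not presume that the sign will change.

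The other step those checks cannot see is the translation from a binary matrix to stability. Feasibility is calculated from an assumed competition model, without measured interaction strengths or population dynamics. Applied consistently, it is a legitimate structural index, so this limits your wording without making the association spurious.

Finally, the antagonistic estimate rests on only 75 networks, often sharing studies. Its interval might be roughly ±0.25 or wider, which could include the mutualistic slope. An interval excluding zero in one class and including it in the other does not establish that they differ.

You could conclude that, among mutualistic networks of comparable size and connectance, those at more thermally variable sites have modestly smaller feasibility domains, by about 0.2 standard deviations per standard deviation of temperature variability. No such association was detected in antagonistic networks. Report this as an observational relationship with modelled tolerance for coexistence, alongside both eigenvalue results, and test a class-by-temperature interaction before claiming that the two classes respond differently.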